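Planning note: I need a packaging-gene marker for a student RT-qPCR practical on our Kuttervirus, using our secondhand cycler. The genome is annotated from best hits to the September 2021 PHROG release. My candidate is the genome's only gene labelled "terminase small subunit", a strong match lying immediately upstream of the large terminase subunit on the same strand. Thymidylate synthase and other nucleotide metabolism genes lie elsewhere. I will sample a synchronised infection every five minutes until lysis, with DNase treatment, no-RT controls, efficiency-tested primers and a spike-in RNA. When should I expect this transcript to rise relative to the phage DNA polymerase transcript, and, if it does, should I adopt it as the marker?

My first concern is whether the label is right. A best hit to an old PHROG release inherits that family's annotation, and small terminase subunits are divergent enough to be mislabelled. A strong match alone would not settle it. Here, though, the gene is the only candidate and sits immediately upstream of the large subunit on the same strand, exactly where I would expect it. That is independent support. Confusion with a nucleotide metabolism gene would matter because it would predict earlier expression, but thymidylate synthase and its companions are accounted for elsewhere.

Next is timing. As I recall, Kuttervirus has a broadly T4-like arrangement of replication and late transcription functions. DNA polymerase is needed to build the pool of genomes, while terminase acts once concatemers and proheads are available. I therefore expect polymerase RNA to rise in the early or middle period and small terminase RNA to rise later, around or after the onset of replication. The two may overlap, and I cannot give an exact lag without knowing the host and growth conditions. Five-minute sampling of a synchronised infection lasting tens of minutes should resolve the order.

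Could the late rise be an artefact? Replicating phage DNA would mimic it, but DNase treatment and no-RT controls address that. Host reference transcripts may decline during infection, but the spike-in avoids dependence on them. Tested primer efficiencies make the curves comparable, and a modest bias from the secondhand cycler is unlikely to reverse the timing of large inductions. A little early readthrough would not obscure the main rise, and cotranscription with the large subunit would still report packaging-gene expression.

I see little risk that this marker will mislead the students. I expect it to rise after the DNA polymerase transcript, and if it does, I would adopt it and run the practical as planned.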